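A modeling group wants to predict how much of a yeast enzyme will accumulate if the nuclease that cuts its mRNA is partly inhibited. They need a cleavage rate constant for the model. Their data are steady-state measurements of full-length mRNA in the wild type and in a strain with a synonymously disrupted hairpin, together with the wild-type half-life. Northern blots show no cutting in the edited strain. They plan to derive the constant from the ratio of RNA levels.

Start with the balance between synthesis and loss. In a simple first-order model, let s be synthesis, c the cleavage constant and b all other native loss. Wild-type abundance is W = s/(b + c). An edit that only removes cleavage gives M = s/b. Therefore c = k(1 − W/M), where k = b + c is ln 2 divided by the wild-type half-life.

Synonymous bases, however, can form a splice acceptor. Given an upstream donor, which may be hidden in coding sequence, the spliceosome adds a loss term j. Now M = s/(b + j), and the same calculation returns c − j. The blot cannot warn you, because cleavage really is absent. The model would then predict too little benefit from inhibition.

These two abundances cannot separate c from j, so you need an allele for which j is zero.

1. Search the edit and neighboring sequence for a new pyrimidine-adenine-guanine motif, particularly behind a plausible branch point and pyrimidine-rich tract. Choose other codons if one appears.

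2. Remove a few codons in frame from the hairpin tip. Verify enzyme function and loss of cutting.

3. Inactivate the donor in the wild type and both edited strains. If j matters, the synonymous allele trails the deletion and catches up when the donor is lost, while the wild type changes little. The deletion-plus-donor strain controls for altered native splicing and nuclear retention.

4. Run RT-PCR from above the donor to beyond the edit and native acceptors, and sequence unexpected bands. A nuclear exosome mutant helps expose short-lived products.

5. Take M from an allele without added junctions, and repeat for each condition being modeled. If both alleles agree and neither adds junctions, use either.

Support for this bias comes from one yeast gene, with the extra decay inferred genetically. There is no standard value of j to add back.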